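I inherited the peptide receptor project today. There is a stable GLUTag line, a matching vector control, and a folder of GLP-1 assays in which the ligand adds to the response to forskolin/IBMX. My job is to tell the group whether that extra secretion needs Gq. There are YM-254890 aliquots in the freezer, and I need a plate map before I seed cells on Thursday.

Forskolin/IBMX-driven secretion from GLUTag cells falls under YM regardless of the added receptor, even at 100 nM. Reusing the old protocol could therefore make me credit Gq wrongly.

I'll build the plate around 300 nM phorbol ester (PMA), since that response tolerates YM. Both lines get basal, PMA and PMA-plus-ligand wells, with and without inhibitor. First I'll check that PMA alone holds up and the ligand still adds something. Then I'll compare the ligand's percentage gain over each group's own PMA wells. A reduced gain under YM would favor Gq.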